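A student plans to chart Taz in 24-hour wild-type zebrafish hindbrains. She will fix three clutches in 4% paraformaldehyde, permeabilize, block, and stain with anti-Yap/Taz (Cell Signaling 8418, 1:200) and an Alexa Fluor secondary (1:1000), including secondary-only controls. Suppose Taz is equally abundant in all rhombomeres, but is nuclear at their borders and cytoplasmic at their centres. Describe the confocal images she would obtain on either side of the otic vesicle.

Paraformaldehyde crosslinks proteins roughly where they were in life, and permeabilization lets antibodies reach both cytoplasm and nucleus. A confocal section is thin enough to separate those compartments, so the same amount of protein can look quite different depending on where it sits in the cell.

The antibody is sold as recognizing both Yap and Taz, so some signal could come from Yap. To hide the pattern, Yap would have to be detected strongly and have roughly the opposite distribution. The two proteins respond to largely the same Hippo and mechanical signals, so any Yap contribution is more likely to reinforce the pattern or add some background. Assigning the signal to Taz alone would take a mutant comparison, but the expected picture is the same.

In a dorsal view, the otic vesicle lies beside rhombomere 5. She should see narrow transverse stripes of bright, filled nuclei at the 4/5 and 5/6 borders, near its front and back ends. These stripes will repeat anteriorly at the 3/4 and 2/3 borders and posteriorly at the 6/7 border. Between them, cells will show more diffuse cytoplasmic fluorescence around darker nuclei, giving a honeycomb appearance. The stripes may stand out because the protein is concentrated in nuclei, but average staining per rhombomere should be similar in front of and behind the vesicle. Secondary-only embryos should show faint background and yolk autofluorescence, without stripes.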